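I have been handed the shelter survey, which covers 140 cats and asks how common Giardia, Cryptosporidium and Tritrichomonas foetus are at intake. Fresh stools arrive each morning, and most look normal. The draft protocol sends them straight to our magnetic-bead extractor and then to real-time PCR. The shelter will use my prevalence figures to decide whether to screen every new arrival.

Extracted directly, nearly all of these could inhibit PCR, and I would undercount infections. I hesitate to wash away parasite DNA, but it is poorly soluble in chloroform:methanol. So, in the hood and in resistant tubes, I will shake 100 mg with 1 mL of the 2:1 mixture, centrifuge, discard the liquids, and extract the solids after drying at 40°C. That should save three to four cycles. Whether it beats bead beating or inhibitor-removal buffer is unknown. First I will check on duplicate aliquots that spike delay shrinks and known positives do not weaken.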